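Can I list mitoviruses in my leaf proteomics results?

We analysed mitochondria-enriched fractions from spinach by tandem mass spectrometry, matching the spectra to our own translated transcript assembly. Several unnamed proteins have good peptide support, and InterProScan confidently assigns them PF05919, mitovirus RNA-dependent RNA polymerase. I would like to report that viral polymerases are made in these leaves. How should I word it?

That claim could turn the plant's own maturases into viruses. PF05919's source alignment has included reverse transcriptase (RT) relatives, so they can match strongly, and peptides show only that a protein exists.

Make a tree of that alignment, identify the viral polymerase and RT groups from characterized members, and build a profile for each. Score your full protein sequences against both. Retain as viral candidates only those with a higher bit score against the viral profile, leaving near ties undecided. If your release contains no RT group, skip the split but still compare your proteins with known RTs.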